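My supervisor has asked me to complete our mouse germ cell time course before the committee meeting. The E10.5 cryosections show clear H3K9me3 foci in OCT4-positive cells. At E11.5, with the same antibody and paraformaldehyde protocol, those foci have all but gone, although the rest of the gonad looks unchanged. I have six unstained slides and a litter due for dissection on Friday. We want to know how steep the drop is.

Ordinarily I would normalise to neighbouring soma and plot the decline, but routine fixation can blank E11.5 germ cells while sparing those neighbours. Good E10.5 staining is no reassurance, since that stage needs no extra fixation. Rather than trying antigen retrieval, I'll wash the spare slides and post-fix for 30 minutes at 37 °C in 4% paraformaldehyde, which should preserve the signal. One slide gets ten minutes at room temperature for comparison. Friday's gonads will become nuclear spreads, and I'll only believe a drop seen in both spreads and post-fixed sections.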